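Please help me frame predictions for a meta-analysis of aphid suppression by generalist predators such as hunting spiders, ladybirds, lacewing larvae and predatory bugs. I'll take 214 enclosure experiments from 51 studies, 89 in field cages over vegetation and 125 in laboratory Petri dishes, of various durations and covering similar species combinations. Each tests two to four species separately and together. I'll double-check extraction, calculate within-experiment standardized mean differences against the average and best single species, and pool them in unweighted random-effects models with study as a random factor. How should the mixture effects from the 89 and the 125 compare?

Similar species combinations might suggest similar effects, but I would first ask whether the arena changes how those species interact. Mixtures gain when predators search different plant parts, or when one flushes aphids into another's path. They lose through interference and intraguild predation. Vegetation permits those gains and gives vulnerable predators refuges, whereas a dish leaves little space to partition and forces lacewing larvae, ladybirds and spiders together.

Calculating effects within experiments won't cancel this, because encounters between species occur only in the mixtures. With dishes supplying 58% of your experiments, an unweighted pooled mean could substantially understate the benefit on vegetation. Fit setting as a moderator, with duration as a covariate, and report both estimates.

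Scoring greater suppression as positive, I would predict a more positive mixture effect in the 89 field cages than in the 125 dishes, although the size of the gap is uncertain. Cage mixtures should tend to beat the average single species and roughly match the best, while dish mixtures should be near or below the average and fall short of the best.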